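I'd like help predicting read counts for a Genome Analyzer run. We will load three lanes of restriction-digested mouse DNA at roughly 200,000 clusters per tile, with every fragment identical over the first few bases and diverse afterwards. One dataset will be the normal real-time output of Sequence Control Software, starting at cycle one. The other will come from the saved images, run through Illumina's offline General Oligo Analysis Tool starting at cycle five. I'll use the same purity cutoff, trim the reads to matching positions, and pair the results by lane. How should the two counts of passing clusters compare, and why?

I start with how the software finds clusters. It builds its map from the earliest cycles, and it separates close neighbours partly because they light up in different channels. When every fragment begins identically, all clusters appear in the same channel together. At roughly 200,000 per tile, many touch, so they are missed or merged into one object. Once their sequences diverge, merged objects give mixed signals and fail the purity filter. Uniform early cycles can also impair the cross-talk and phasing estimates. Starting at cycle five avoids these problems, provided the shared sequence has ended by then.

I do have to ask whether changing programs could explain a difference by itself. The two could detect clusters with somewhat different efficiency, but they work from the same images using closely related methods. I'd expect that gap to be modest, whereas a single-channel start at this density should cost a large share of the clusters. Software is therefore unlikely to reverse or dominate the result. Running the offline tool from cycle one would measure its contribution directly.

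Trimming afterwards won't equalize the counts either, since it cannot restore clusters that were never mapped or were already rejected.

I expect the offline analysis from cycle five to give substantially more passing clusters in all three lanes. As a rough estimate, the gain could range from tens of percent to twofold or more, mainly because diverse bases let neighbouring clusters be resolved. If the shared sequence extends into cycle five, I'd start just beyond it.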